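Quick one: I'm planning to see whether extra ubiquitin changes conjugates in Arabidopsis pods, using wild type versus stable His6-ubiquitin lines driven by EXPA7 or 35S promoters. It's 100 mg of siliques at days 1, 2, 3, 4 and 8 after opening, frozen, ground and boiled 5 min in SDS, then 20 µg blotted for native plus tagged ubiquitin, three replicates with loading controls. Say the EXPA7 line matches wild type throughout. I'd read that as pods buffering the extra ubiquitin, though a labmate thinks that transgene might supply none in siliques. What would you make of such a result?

Buffering can only be inferred if extra ubiquitin reaches the pods, so the first comparison is between transgene supply and native supply. EXPA7 is a root hair-specific promoter. A 100 mg silique sample contains no root hair cells, while its own cells express several endogenous ubiquitin genes strongly throughout days 1 to 8.

Leaky expression or transport from roots would have to be substantial to matter. As a rough estimate, a conjugate smear needs to change by 20–30% to be convincing on a blot, whereas a promoter that is essentially off would probably contribute well under 1% of the native pool. There is also no reason to expect bulk delivery of ubiquitin from root hairs to fruit. Loading more than 20 µg would not improve that ratio.

The readout could conceal this absence. An antibody recognising both native and tagged ubiquitin will give a healthy signal in every lane, so a pod that never made the tagged protein would look just like one that kept its conjugates perfectly constant.

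The labmate is therefore very likely right: a match to wild type is expected because the EXPA7 line supplies essentially no extra ubiquitin to siliques, and it says nothing about buffering. That line is best treated as a negative control. An anti-His blot or transgene-specific RT-PCR should be negative in its siliques and positive in its roots. Buffering should be tested in the 35S line, where confirmed tagged ubiquitin at each pod stage, alongside unchanged total conjugates, would support it.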